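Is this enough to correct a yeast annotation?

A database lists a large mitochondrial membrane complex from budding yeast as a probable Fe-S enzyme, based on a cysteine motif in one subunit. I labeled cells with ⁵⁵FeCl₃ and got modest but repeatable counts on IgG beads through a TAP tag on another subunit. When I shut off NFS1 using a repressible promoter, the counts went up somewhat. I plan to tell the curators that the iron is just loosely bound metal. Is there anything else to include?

Sending that correction could erase a perfectly good annotation. Yeast short of a core assembly factor such as Nfs1 switch on iron uptake and deposit the excess in their mitochondria. Such deposits probably come down with large complexes, so your counts could increase even though the cluster has gone.

Keep NFS1 on and repress the subunit with the cysteine motif, together with any others that might ligate a cluster. Leave the tag where it is, and include a strain with an unrelated TAP-tagged mitochondrial protein. Label all cultures identically, then check that lysate ⁵⁵Fe per milligram of protein is similar, as the comparison depends on this. Divide bead counts by input protein. A decline toward the unrelated bait supports specific iron binding, provided blots show that you still recover the bait and its remaining partners.

Results differ between labs, and Nfs1 depletion often works well for small soluble yeast proteins. You can check your own preparation by counting lysate and control beads with NFS1 on and off. If both rise on shutoff, your original result says nothing against a cluster.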